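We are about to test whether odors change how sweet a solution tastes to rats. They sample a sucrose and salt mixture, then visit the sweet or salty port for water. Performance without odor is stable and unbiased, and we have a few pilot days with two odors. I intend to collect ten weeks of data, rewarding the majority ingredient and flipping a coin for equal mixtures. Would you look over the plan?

Change the payout rule. If an odor enhances sweetness, rats mostly lose water by calling salty mixtures sweet. Your coin flip leaves that incentive intact, so they will learn a stricter criterion that hides the effect.

Keep odorless trials interleaved. Jointly model each psychometric midpoint as 50% sucrose + D + P_c, where D is port bias common to all trials and P_c is the odor's perceptual shift, zero without odor. Seed priors from the pilot and update trial by trial. Pay "sweet" above 50% + P_c and "salty" below, keeping D out of the cutoff.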